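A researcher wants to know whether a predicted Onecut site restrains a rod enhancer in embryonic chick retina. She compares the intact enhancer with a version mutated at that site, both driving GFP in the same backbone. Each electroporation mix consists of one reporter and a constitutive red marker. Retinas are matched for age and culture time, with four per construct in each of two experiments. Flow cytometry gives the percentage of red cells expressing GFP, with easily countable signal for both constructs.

**When must an increase be judged against an unrelated enhancer?**

This is needed when a dominant-negative repressor fusion is compared with its repressor domain, because the fusion can raise reporters broadly.

**Does that apply here?**

No. The mixes contain only reporter and marker, so neither group receives an effector that could cause a general rise.

**How should she analyze the data?**

She should divide the mutant's mean percentage by the intact enhancer's and test the difference as usual. A significant, reproducible increase supports the conclusion that the site restrains activity.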